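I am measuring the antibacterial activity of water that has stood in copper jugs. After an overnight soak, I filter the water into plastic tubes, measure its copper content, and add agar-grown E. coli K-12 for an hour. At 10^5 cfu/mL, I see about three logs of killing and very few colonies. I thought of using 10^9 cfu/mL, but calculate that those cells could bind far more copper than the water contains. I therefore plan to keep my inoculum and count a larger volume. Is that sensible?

A tube of filtered water contains a fixed amount of copper, and whatever the cells bind is not replaced. Your calculation is therefore a reasonable warning, and your plan is sound.

Such calculations can fail when a wet film lies directly on copper metal. There, dense and dilute suspensions can show much the same log reduction, possibly through continued release and contact killing, although evidence is limited and results differ between labs. Your water leaves the jug before the bacteria arrive, so neither process is available.

Stay at 10^5 cfu/mL, with the same agar pre-culture and one-hour exposure. A three-log kill leaves about 100 cfu/mL, so collecting 1 mL on a membrane should give about 100 colonies. Stop the exposure in full-strength nutrient broth first, and confirm that a small inoculum survives in that mixture of broth and jug water. Treat a copper-free water control identically, and calculate R = log10(control count / treated count).

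Report the density and copper concentration alongside R. To check how much density matters in your water, run a denser suspension in parallel from the same culture.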